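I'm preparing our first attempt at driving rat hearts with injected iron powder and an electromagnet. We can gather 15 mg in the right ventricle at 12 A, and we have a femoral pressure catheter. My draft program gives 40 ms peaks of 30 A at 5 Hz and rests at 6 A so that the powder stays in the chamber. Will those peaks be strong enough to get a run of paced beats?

Change the resting level first. At 6 A you will probably keep the powder and get almost no paced beats. The grains seem to stimulate by coming loose and colliding with the wall, and higher peaks only squeeze grains that are already held there.

After collection, deliver square 24 A pulses for 40 ms, separated by 160 ms at a measured 0 A. Tolerate some powder loss and expect seconds of capture. Evidence on resting currents is sparse, so try both programs on one injection, yours first, and count synchronized femoral pulses.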